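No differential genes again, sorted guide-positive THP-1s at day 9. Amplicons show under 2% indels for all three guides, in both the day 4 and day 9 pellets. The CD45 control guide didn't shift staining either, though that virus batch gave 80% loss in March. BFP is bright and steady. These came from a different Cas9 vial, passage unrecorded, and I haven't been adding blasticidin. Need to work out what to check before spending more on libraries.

Most likely these cells have little or no active Cas9. Four guides failed, including a proven control, and editing was already absent at day 4, which argues against knockouts dropping out. BFP only tells me the guide vector got in. Either Cas9 was silenced or lost without blasticidin, or this vial was never a good Cas9 line.

I'll hold the libraries and check in this order:

1. Blot for Cas9 alongside parental cells and the March stock, if any remains. This is the quickest answer.

2. Put an aliquot in blasticidin, around 10 µg/mL or my established dose, for seven days beside parental cells. Complete death suggests the wrong cells or full silencing, while partial survival suggests a mixed population. Survival alone won't prove activity.

3. Thaw the March stock or an early passage and transduce both stocks with the CD45 virus, staining at days 7 to 10. Loss only in the older stock confirms the vial is the problem. If both fail despite Cas9 expression, I'll verify the guide construct.

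I'll restart from whichever stock gives about 80% loss, keep it on blasticidin and bank labelled vials. Failing that, I'll rederive the line or electroporate Cas9 RNPs.

No more sequencing until a parallel pellet shows at least 70% indels and clear protein loss. These flat results say nothing about my target yet.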